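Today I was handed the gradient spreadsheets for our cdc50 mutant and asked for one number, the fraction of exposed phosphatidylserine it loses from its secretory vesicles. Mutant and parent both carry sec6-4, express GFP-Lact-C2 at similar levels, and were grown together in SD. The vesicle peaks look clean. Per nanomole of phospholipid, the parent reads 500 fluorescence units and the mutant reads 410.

The natural first move is to divide 410 by 500 and report an 18% loss. But that treats all fluorescence as phosphatidylserine, and in SD perhaps two-thirds of the parent's signal would remain without any. The true loss could then exceed half.

That background estimate is shaky, so I need our own. I'll rerun both strains beside sec6-4 cho1Δ, which cannot make the lipid, all with the probe and all in SD plus 1 mM ethanolamine. Then I'll calculate the fraction lost as (parent − mutant) / (parent − cho1Δ) for each preparation and report the spread.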